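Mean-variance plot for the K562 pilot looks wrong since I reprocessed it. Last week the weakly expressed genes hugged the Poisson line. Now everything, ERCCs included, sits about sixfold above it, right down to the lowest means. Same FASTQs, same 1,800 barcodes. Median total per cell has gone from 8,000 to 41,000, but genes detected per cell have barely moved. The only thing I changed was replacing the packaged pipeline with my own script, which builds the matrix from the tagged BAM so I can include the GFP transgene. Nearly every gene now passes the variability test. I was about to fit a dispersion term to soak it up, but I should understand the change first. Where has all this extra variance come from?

Your script is almost certainly counting reads instead of unique UMIs. The tagged BAM still contains PCR duplicates, and counting them raises totals without adding detected genes. Your totals imply about 5.1 reads per molecule. Counting every molecule that many times multiplies the mean by 5.1 and the variance by 5.1 squared, putting even Poisson genes 5.1-fold above the line. Uneven amplification adds a little more, which fits your sixfold shift, ERCCs included.

To confirm it, take one barcode and count both its gene-assigned reads and its distinct gene and UMI pairs. The first should be close to your new total and the second to last week's. Weak genes that had counts of one will now often show several.

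Fix the script by counting each combination of cell barcode, gene and UMI once. In a Cell Ranger BAM, use CB, GX and the corrected UB tag, or count only records with the 8 bit set in xf, which marks the representative read for each counted molecule. Drop-seq BAMs usually use XC and XM, and those UMIs still need error collapsing, which umi_tools count can do with its directional method in per-cell, per-gene mode. If you already deduplicate, check that alignment position isn't part of the key, since copies of one molecule can fragment at different places. Any small remaining excess probably comes from uncorrected UMIs, multimappers or secondary alignments.

The easier route may be to add GFP to the reference FASTA and GTF as its own contig with an exon entry, then rerun the packaged pipeline. You need that anyway if the original reference lacked GFP, because those reads will be unmapped. Include the construct's transcribed 3′ UTR up to the polyadenylation site, where most reads in a 3′ library land.

Don't fit the dispersion term to this matrix. It adds variance proportional to the mean squared, so it cannot explain a constant fold excess at low means. After deduplication, the weak genes should return to the Poisson line, and you can rerun the variability test.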